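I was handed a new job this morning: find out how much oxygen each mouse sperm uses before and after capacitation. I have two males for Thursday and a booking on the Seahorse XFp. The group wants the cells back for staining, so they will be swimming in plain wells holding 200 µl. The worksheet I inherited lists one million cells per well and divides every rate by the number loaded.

A quick answer from that worksheet would be noisy and about a hundred times too low. The instrument senses a 2 µl pocket of medium, and my million swimmers would leave only 10,000 inside it.

I need about eight million per well to get 80,000 into that pocket. My instinct says that 40 million/ml will go hypoxic and that I should stick fewer cells down instead. However, the oxygen dip is temporary, because mixing and waiting replenish it. Basal rates should hold for around 50 minutes.

I will capacitate first, then resuspend in Tyrode's with NaCl in place of bicarbonate and HEPES. After equilibrating for 12 minutes, I will mix for two, wait for one and measure for three, averaging cycles three to six. This load has little validation across strains, so I must see raw oxygen rebound each time, or else mix longer or reduce it.

Afterward I will count 10 µl from each mixed well. My new denominator is sperm per µl × 2 µl. I will also look for settling, which would exaggerate the result.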